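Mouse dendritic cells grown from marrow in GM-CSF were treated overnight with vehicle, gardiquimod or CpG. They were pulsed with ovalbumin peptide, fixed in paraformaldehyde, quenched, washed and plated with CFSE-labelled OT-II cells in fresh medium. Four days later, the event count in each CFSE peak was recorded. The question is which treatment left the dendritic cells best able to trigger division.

Division reflects stimulation offset by suppression. Living dendritic cells exposed to these agonists release nitric oxide and prostaglandin E2, which would call for crossing L-NMMA with indomethacin. These cells were fixed and washed, so they supply neither, and ordinary analysis applies.

A precursor dividing i times yields 2^i cells. Therefore, n_i events in peak i represent n_i/2^i precursors. Sum that quantity over divided peaks, then divide by its sum over all peaks to obtain the fraction that divided. Compare each treatment's fraction directly with the vehicle's.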